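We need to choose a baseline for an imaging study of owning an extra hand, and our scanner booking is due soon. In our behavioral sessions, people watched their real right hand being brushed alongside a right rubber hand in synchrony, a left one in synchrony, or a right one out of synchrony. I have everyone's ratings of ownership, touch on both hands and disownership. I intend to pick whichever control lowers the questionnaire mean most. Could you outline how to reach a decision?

Choose from the separate ratings, because the mean could make you discard your most useful baseline. You want a condition that lowers ownership while preserving the rest of the experience. With the real hand visible, the left rubber hand may do just that, since touch can still be felt on both hands about as strongly. Averaging penalizes it for this and can hide its ownership effect. Asynchrony will probably win on the mean, but it changes timing and duplicated touch too.

1. Rescore the sessions into rubber-hand ownership, owning two hands, duplicated touch and real-hand disownership. Give priority to a side-neutral ownership item, as "two right hands" can be rejected on its wording.

2. For each person, calculate O, the matching-minus-left difference in ownership. Test t = mean(O)/(SD(O)/√n) on n − 1 degrees of freedom. This result matters most. Expect a moderate effect that takes a couple of dozen people to detect reliably.

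3. Calculate the corresponding touch difference, T, and test O − T against zero. This establishes whether ownership falls more than touch.

4. Before inspecting T, decide how large a touch difference your contrast could tolerate. Treat touch as matched only if its 90% confidence interval falls within those bounds. The evidence for preservation is sparse, so your own check matters.

5. Verify that the real hand stays owned and that simultaneous touch is rated above alternating touch. If possible, corroborate ownership by comparing skin conductance responses to threats to each rubber hand, allowing roughly 50 participants.

6. Adopt the left hand if ownership drops and touch is equivalent, remembering that the hands also differ visually. If the intervals are too wide, collect more behavioral data. If you fall back on asynchrony, acknowledge that the contrast mixes ownership with touch.

Keep the real hand visible in the scanner, since hiding it invalidates these predictions. Estimate the imaging sample separately, because rating effects do not tell you the size of neural effects.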